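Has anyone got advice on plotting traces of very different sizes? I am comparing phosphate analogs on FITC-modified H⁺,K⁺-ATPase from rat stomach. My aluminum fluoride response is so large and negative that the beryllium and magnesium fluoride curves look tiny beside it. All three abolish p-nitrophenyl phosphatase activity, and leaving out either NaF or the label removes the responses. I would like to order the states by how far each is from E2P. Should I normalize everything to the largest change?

No, because your largest change is the one you cannot interpret. Aluminum fluoride can quench this label in a way that seems unrelated to the pump's shape. Such an artifact would also disappear when you left out NaF or the label, so those tests do not distinguish it from a real signal. Lost activity shows that the inhibitor bound, but does not explain the lost light.

Take that curve off the plot and pursue the state through radiolabeled antagonist binding or a structure. In its place, record E2P itself by adding 5 mM MgCl₂ and 5 mM phosphate without potassium. Plot that and your two remaining curves as percent change from baseline, adjusted for added volume and drift. Expect E2P and beryllium fluoride to climb by somewhat under 10%, and magnesium fluoride to drop about as much, though your preparation may differ.

Whether less aluminum avoids the trouble is not established. To find out, choose a concentration that still inhibits completely and confirm, with pH steady, that the whole mixture leaves both free dye and denatured labeled membranes unaffected.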